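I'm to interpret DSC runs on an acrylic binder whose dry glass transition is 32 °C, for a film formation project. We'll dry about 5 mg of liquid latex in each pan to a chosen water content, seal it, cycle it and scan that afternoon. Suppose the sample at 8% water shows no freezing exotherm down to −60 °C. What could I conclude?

An absent signal soon after preparation might just be a late one. Weakly interacting proteins can stay clear for hours before forming droplets, and so seem incapable of it. Similarly, dried latex films scanned just after wetting lack the freezing bound peak that a week's immersion reveals, probably because water must first travel inward.

But this sample starts as particles already surrounded by water, and we only remove some. There is no dry film waiting to be penetrated, and the drying state is the one we want.

I'll scan as planned. With no exotherm, I'd report no detectable freezing water at 8%, and count the remaining water as nonfreezing under these scan conditions.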